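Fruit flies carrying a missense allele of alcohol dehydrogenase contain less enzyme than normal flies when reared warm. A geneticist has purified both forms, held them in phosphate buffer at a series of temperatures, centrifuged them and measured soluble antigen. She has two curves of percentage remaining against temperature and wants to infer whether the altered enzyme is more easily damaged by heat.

Begin with how signal disappears. Folded molecules open partly, associate irreversibly and are spun out. As a simple approximation, the fraction left after time t is S = exp(−kt), where k is an effective loss rate at the chosen protein concentration. The midpoint, T50, is the temperature at which k = ln(2)/t.

This rate depends on both opening and association, and both depend on the medium. In cytoplasm, other macromolecules occupy much of the space, favouring association and changing folding pathways. A substitution may promote a route to aggregation that contributes little until space is scarce. Equal midpoints in buffer therefore need not imply equal midpoints under crowding.

Let W be the normal midpoint in buffer, m the substitution's effect there, c a crowder's effect on normal enzyme, and x its additional effect on the variant. The midpoints are then as follows.

| Medium | Normal | Variant |
|---|---|---|
| Buffer | W | W + m |
| Crowder | W + c | W + c + m + x |

Subtracting within rows gives ΔT50(buffer) = m and ΔT50(crowder) = m + x. Hence x = ΔT50(crowder) − ΔT50(buffer). Her present curves contain no information about x, which requires all four combinations.

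1. Mix each protein, at 1 mg/ml, with three volumes of buffer or of 40% (w/v) Ficoll 70 in buffer, giving zero or 30% Ficoll.
2. Heat triplicates together for two hours at 2°C spacing around each transition, holding matched controls at 4°C.
3. Chill, and dilute to a common low Ficoll concentration so that sedimentation is comparable.
4. Spin for 20 minutes at 10,000 × g and measure supernatant antigen against matched standards.
5. Divide by the corresponding control, fit each T50, and report m, m + x and x with confidence intervals.

Negative x means that Ficoll selectively disadvantages the variant. Too little evidence exists to predict its size, and attributing it to crowding requires a Ficoll titration alongside dextran and sucrose. It describes irreversible loss of folded enzyme, leaving folding inside the fly untested.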